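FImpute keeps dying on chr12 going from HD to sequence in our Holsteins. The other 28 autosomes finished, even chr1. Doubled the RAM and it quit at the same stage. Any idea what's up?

My best bet is the segmental duplication on chr12 at roughly 70 to 77 Mb, depending on assembly. It has very few usable HD markers but a huge number of sequence variants, many of them probably mismapping artifacts. That leaves FImpute a long stretch of messy haplotypes with little to anchor them, which can abort the whole chromosome. Since chr1 finished and doubling the RAM changed nothing, an ordinary memory shortage is unlikely.

Count HD markers and sequence variants per Mb, compare them with the chromosome medians, and look for a spike in variants where the chip coverage drops out. Remove that interval from the map and both the reference and target genotypes, renumber the marker indices, and rerun with all the reference animals. If it finishes, you've found the culprit.

For the real run, leave the interval out and report it as untested. If you need it, try restoring only biallelic variants, dropping those with excess depth (about twice the chromosome median), mapping quality below 40, strong heterozygote excess or minor allele frequency below 1%. Eagle followed by Minimac3 is more likely to finish, with R² above 0.4 as a starting filter. Accuracy there tends to be poor either way, so treat any GWAS hits in it cautiously, and flag similar windows on the chromosomes that finished.

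If removing the region doesn't help, the next suspect is the chr12 input, especially if the log stops while reading files. Check for duplicate or unsorted positions, errors in the map's chip index columns, and genotype strings whose length doesn't match the marker count, which would reveal a truncated export. Also confirm that the HD and sequence positions use the same assembly. If anything is off, regenerate the map and genotypes together.

If the files are clean, run the chromosome in 20 Mb pieces with 2 to 3 Mb overlaps and join them at the overlap midpoints. That will either get you through or isolate the bad segment, which you can then phase and impute with Beagle 5.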